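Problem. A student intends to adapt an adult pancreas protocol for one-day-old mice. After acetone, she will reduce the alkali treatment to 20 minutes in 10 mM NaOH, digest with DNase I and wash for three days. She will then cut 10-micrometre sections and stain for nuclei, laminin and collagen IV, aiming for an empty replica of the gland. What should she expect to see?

Solution. Her adjustment reduces chemical attack, but the endpoint is unchanged: everything that occupied the framework is gone. Extraction can do harm in two ways, by corroding what remains or by depriving it of a prop. Milder conditions address only the first.

The props in this instance are the acinar and duct cells, and day-old matrix is probably too weak to do without them. She should expect compacted scaffolds, with closed spaces and patchy basement membrane outlines. Both matrix proteins will still be detectable, so a checklist of nuclei absent and proteins present would wrongly pass the preparation as a faithful replica.

To obtain open lobules, she must crosslink the matrix while the cells still hold it in position. An aldehyde would fix the cell contents as well. The carbodiimide EDC, which joins carboxyl groups to amines, permits later cell removal when used briefly. She should place each freshly dissected pancreas in newly prepared 5 mM EDC in 0.1 M MES, pH 4.7, agitate for 5 minutes at room temperature, and rinse thoroughly before the acetone. She can then expect open acinar spaces with continuous outlines, and should add an E-cadherin stain to confirm that cell-surface protein has not been tied to the scaffold.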